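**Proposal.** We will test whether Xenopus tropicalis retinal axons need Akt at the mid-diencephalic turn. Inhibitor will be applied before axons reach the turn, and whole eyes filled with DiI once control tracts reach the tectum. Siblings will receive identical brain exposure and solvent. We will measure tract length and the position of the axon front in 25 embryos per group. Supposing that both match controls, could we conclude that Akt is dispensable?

**Review.** Most readers will worry about surgical damage, but identically operated siblings account for that.

My concern is that both measurements are set by the best performers in a large group. Such outcomes stay at their maximum while much of the underlying function disappears. A weak mutant of the Lyme disease bacterium, for instance, can reach normal numbers in immunodeficient mice, probably because bacterial loads approach a ceiling. Its handicap shows at a smaller dose.

Here the tectum sets the upper limit on length, and a modest contingent of axons arriving there would give full marks. You could therefore dismiss a kinase that many axons need. A match would show only that some can finish the journey.

In X. laevis, inhibiting this pathway stops many axons at the turn while the remainder navigate normally. I suspect the same partial stall in tropicalis, and ask you to measure it. Use pilot controls to fix the turn's position and the tract's edges, and to confirm that the normal bundle is unbranched there. Then, blind to treatment, divide the greatest width beyond the turn by the width at the turn in every well-filled brain. A stall should give a lower ratio than in siblings, with a narrowed distal tract and endings gathered at the bend.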